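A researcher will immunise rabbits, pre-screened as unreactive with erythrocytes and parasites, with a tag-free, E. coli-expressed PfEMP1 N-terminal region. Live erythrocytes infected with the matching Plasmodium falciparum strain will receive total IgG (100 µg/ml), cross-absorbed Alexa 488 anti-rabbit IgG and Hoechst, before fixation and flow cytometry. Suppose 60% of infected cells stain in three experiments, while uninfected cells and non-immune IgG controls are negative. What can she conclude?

IgG cannot cross an intact erythrocyte membrane, so staining live cells before fixation detects epitopes exposed on the outside. Hoechst does enter, and identifies infected cells by their parasite DNA.

The signal could in principle come from antibody sticking nonspecifically to infected cells, but non-immune IgG would then stain them too, and it does not. The negative uninfected cells argue against recognition of normal erythrocyte antigens, pre-screening argues against pre-existing antibodies, and there is no tag to elicit irrelevant ones.

She can therefore conclude that the recombinant N-terminal region elicits antibodies that reproducibly recognise native PfEMP1 on the surface of erythrocytes infected with the matching strain. The bacterially expressed protein must share at least some epitopes with the exposed native molecule.

Staining of 60% is entirely reasonable, because parasites switch var genes and young ring stages do not yet display PfEMP1. It represents the proportion of infected cells displaying detectable amounts of this variant. Recognition of other strains and inhibition of adhesion are separate questions for later experiments.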